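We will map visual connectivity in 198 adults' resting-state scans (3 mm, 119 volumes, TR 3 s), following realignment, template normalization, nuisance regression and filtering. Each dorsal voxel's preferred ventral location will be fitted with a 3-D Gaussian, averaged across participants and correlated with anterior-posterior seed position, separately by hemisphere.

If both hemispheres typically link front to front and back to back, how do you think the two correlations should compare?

Your comparison depends on whether anything besides connectivity differs between the two sides. The hemispheres share participants, scan length, head motion and preprocessing. They are approximate mirror images, but reflection reverses only the left-right coordinate. Anterior remains anterior in template space, so front-to-front mapping gives the same sign on both sides, provided you use the anterior-posterior coordinate of each fitted centre.

One error that might not cancel is fitting noise. With only about six minutes of data, individual Gaussian centres will be imprecise, and differences in folding, normalization or ventral signal loss could make one side worse. However, averaging 198 people reduces independent error about fourteenfold. Poor fits will tend to pull the average towards the middle of the mask, which flattens the slope but leaves the correlation largely intact as long as the ordering survives. To erase or reverse one side's correlation, an asymmetry would have to scramble locations over centimetres, whereas ordinary registration errors are a few millimetres.

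The other concern is shared by both sides and will not average away. Nearby voxels have correlated signals through interpolation and common vascular fluctuations, which could favour ventral locations at a similar anterior-posterior level. This matters mainly where the dorsal and ventral regions approach each other posteriorly, and much less where they are centimetres apart. It could inflate both correlations somewhat, but gives little reason for them to diverge. Excluding closely neighbouring seeds and targets would show how much it contributes.

If both hemispheres have the organization you describe, I would expect two positive, probably strong correlations of similar size. A small gap would not by itself indicate lateralization, and any test of it should resample participants, since neighbouring voxels are not independent. The values will describe the group-average map, so expect them to exceed those of individual participants.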